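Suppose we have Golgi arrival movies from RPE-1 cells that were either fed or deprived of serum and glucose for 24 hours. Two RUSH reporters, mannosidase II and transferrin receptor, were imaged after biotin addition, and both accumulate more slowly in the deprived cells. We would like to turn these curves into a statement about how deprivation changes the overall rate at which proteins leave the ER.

Write the mean arrival time of cargo i approximately as

T(i) = R + E + S(i),

where R covers biotin uptake and unhooking, E is transport time common to all cargoes, and S(i) is cargo-specific sorting time. Subtracting fed from deprived gives

ΔT(i) = ΔR + ΔE + ΔS(i).

We want ΔE. Additional RUSH cargoes vary S, but every equation contains the same sum, ΔR + ΔE. No number of them can separate its terms.

We must therefore replace R. A fluorescent secretory cargo fused to self-aggregating mutant FKBP does this, since 50 µM synthetic FKBP ligand frees it by disaggregation. Each trigger goes into the condition's own medium to avoid refeeding.

That release could also change, so we next remove R altogether by following ERGIC-53 with a SNAP-tag knocked into its native locus. Under inclined illumination, we image every few seconds, align emerging peripheral puncta at appearance, and take their initial intensity slopes. Recycling makes these a proxy for export.

For the released cargoes, a pool draining at rate k predicts

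(G − Gbaseline)/(Gmax − Gbaseline) = 1 − exp(−kt).

We sample Golgi intensity G roughly each minute to its peak, using a marker to capture fragmented Golgi. Fitting gives the half-time ln(2)/k, with a lag added if residuals demand one.

Since E may change and then recover, every assay needs fed, 2-hour and 24-hour groups, with the short deprivation testing sensitivity to slowing. We start with about 20 cells per group and three independent experiments, calculating separate deprived-to-fed ratios and confidence intervals.

A positive ΔE predicts slowing in all three assays, so we require that agreement. COPII levels and exit-site counts cannot substitute, as they can drop while transport recovers. After long starvation, RUSH can be the only slow assay. That points to ΔR or ΔS(i), without telling us which.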